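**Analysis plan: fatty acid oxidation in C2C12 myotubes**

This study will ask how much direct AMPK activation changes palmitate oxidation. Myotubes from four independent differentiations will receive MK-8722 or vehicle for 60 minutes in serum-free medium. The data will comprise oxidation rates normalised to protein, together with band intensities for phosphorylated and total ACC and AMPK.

We will exclude 10 µM from the main comparison, because it suppresses respiration under these conditions and would confound oxidation rates. Our starting candidate is 1 µM, which does not.

A pilot will cover vehicle and 0.1, 0.3, 1, 2.5 and 10 µM at constant DMSO. We will select the lowest concentration that strongly phosphorylates ACC, preferably on a plateau preceding any increase in AMPK phospho-Thr172. Should both signals increase together, we will measure AMP/ATP. A raised ratio will mean reducing the dose or replacing the compound, and an unchanged ratio will mean provisionally adopting that dose.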